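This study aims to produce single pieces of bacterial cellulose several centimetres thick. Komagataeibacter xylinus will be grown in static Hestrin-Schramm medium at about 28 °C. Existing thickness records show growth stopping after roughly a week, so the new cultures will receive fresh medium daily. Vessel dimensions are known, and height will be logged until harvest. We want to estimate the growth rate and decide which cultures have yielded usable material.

The primary outcome will be cohesion. Height alone is misleading, because even small feeds can submerge a floating pellicle and leave successive unbonded sheets.

Production vessels will therefore contain rigid, level, woven stainless steel mesh at the initial meniscus, so that the first pellicle grows into it. The aperture will be about 1 mm, since cellulose fails to attach at about 0.2 mm and harvest losses rise at 2 mm. Once the pellicle forms, the daily top feed in millilitres will equal 0.1 times the internal area in square centimetres. The mesh will stay fixed.

Each harvest will be washed and cut vertically. Bonded laminations will pass, and sheets that slide apart will fail. For passing cultures, we will fit thickness against time, expecting slightly under 1 mm daily. Identically fed vessels without mesh will show what anchoring contributes.

Liquid gaps will prompt an attachment check, followed by reduced feeding if pooling continues. Because support for the aperture is only qualitative, we will also score attachment and residue on the mesh.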